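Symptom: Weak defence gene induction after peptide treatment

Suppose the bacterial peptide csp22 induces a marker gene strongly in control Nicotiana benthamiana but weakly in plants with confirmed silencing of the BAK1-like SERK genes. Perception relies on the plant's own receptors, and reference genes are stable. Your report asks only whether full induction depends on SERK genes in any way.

Action: Accept the result. Receptor abundance matters when a lost response is being attributed specifically to signalling, because in N. benthamiana SERK silencing depletes overexpressed Arabidopsis SOBIR1 while also weakening that receptor's responses. Your question covers any dependence of a native response, so it has the same answer whether the plants have less receptor or transmit its signal poorly. No receptor measurement is needed. Normalise the marker to the reference genes, calculate induction over mock treatment, compare the groups across independent plants, and report that full induction requires SERK genes.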